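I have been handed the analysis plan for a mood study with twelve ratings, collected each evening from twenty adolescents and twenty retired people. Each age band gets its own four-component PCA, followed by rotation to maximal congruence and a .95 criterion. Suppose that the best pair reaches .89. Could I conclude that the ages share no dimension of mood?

That would be reading a difference into the mismatch of two independent fits. But any fit describes noise along with structure, and rotation needn't fully separate common patterns from distinctive ones. Some mismatch is expected even when the truth is identical. Both ages might have exactly the same positive mood dimension, and I would be announcing that it changes over life.

So no. Exactly shared components often miss .95, even with this rotation, and .89 says little against sharing. I should standardize within each person and fit both bands jointly, with zero to four components constrained to identical loadings. The evidence is how much explained variance each constraint sacrifices. If holding two in common costs almost nothing and a third costs a lot, I'll report two as shared, allowing that very similar components can pass for identical ones.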